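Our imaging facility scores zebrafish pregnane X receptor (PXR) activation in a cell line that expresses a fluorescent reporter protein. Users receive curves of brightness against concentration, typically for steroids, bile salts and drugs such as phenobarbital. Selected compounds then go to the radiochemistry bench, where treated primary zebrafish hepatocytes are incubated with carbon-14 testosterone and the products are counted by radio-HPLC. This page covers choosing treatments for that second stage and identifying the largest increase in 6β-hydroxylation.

1. Carry modest agonists forward along with the brightest ones. Fluorescence reflects receptor activation in the reporter line, and hepatocytes can reverse the order. Androstanol can look better than phenobarbital in a reporter yet deliver only about half as much enzyme activity. The absence of the constitutive androstane receptor in fish is no reason to omit phenobarbital.

2. Read the dosing range from each imaging curve, because the half-maximal concentration (EC50) is the feature that roughly carries over. Expect tens of micromolar for androstanol and around 1 mM for phenobarbital. Run the latter to about 3 mM and verify cell health, as stopping at 100 μM hides most of the response.

3. Treat for 48 hours before adding labeled substrate, so that induction has time to develop. Include solvent controls and a TCDD reference series around 0.15 nM, which should give the largest response.

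4. Convert counts in the 6β peak to pmol/min/mg protein. Total conversion understates induction because it includes products that stay unchanged.

5. Obtain the ranking from rate = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), in which C is inducer concentration and n is the Hill slope. Sort by fitted maximum and list potency separately, since the two answer different questions.

6. Follow up bright compounds that yield few counts by replenishing them or measuring their disappearance from the medium. This checks the unproven idea that hepatocytes deplete steroids and bile salts.

7. Run ethoxyresorufin O-deethylase on spare wells. A parallel rise below PXR-active concentrations suggests the aryl hydrocarbon receptor, whereas no rise, with 6β induction in the imaging range, suggests PXR.

8. Cross-check with flurbiprofen 4-hydroxylation, since another substrate can favor another inducer. Support for these rankings and pathways is slim, so verify them locally and do not assume they hold in live fish or other species.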